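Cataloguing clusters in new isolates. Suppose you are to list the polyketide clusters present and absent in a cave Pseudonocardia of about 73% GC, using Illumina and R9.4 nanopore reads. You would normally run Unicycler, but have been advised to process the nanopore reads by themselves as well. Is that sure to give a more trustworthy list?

Yes, the list will be better supported, although no assembly guarantees every cluster. Used alone, a short-read-first hybrid of this genus can lack whole clusters and over a tenth of its sequence. Long-read assembly recovers clusters lost this way. The outcome is not the same in every lab, so check each isolate.

1. Collect about 70× long-read coverage, removing reads under 500 bases or mean quality 9, because these data must support a genome unaided.
2. Assemble them alone in Canu. This matters most, as it removes dependence on the short-read graph.
3. Polish with Pilon, since R9.4 leaves base errors. False frameshifts can persist where short reads do not map uniquely.
4. Annotate both assemblies, because either can miss something.
5. Align their nucleotides, since errors can obscure protein hits. Disregard contaminants and duplicated ends, which inflate length.
6. Keep the hybrid unless it lacks regions continuously covered by long reads. In that case, use Canu's assembly plus read-supported sequence unique to the hybrid.
7. Map raw long reads to a close relative carrying any missing cluster, in case both assemblers failed. Record "absent" when both assemblies lack it and reads cover only its flanks.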